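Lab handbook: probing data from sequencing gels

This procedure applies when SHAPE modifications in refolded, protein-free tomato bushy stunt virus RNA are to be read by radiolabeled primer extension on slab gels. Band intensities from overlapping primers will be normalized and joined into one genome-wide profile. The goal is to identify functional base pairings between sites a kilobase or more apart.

The usual practice of searching only the SHAPE-directed fold and its suboptimals misses some functional pairings in this RNA. Some are largely unformed in the sample, whatever the readout.

1. Fold with and without restraints, at unlimited distance and otherwise identically, because restraints disfavor unformed pairings.
2. Pool both optimal structures' distant helices, because this cheaply gives partial recovery.
3. Retain reactive or differently partnered strands, because functional pairings can have them.
4. Disrupt and then restore each pairing by mutation, because bands cannot identify partners. Accept those whose restoration rescues function.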